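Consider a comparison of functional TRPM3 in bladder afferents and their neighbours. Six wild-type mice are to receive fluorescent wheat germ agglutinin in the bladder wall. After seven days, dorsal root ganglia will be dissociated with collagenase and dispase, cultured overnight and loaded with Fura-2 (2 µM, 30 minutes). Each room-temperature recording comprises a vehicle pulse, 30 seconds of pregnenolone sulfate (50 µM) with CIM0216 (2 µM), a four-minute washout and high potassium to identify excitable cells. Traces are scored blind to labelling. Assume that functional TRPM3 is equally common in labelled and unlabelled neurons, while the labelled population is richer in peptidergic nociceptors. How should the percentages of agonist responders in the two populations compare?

Pregnenolone sulfate and CIM0216 act together to open TRPM3 strongly, admitting calcium that raises the Fura-2 ratio. The vehicle pulse reveals responses to solution changes, and high potassium defines the neurons to be counted.

Might the mixture raise calcium by another route? To distort the comparison, that route would have to activate many TRPM3-negative cells and favour one population, for example its peptidergic neurons. These are ordinary working concentrations for TRPM3, however, applied for only 30 seconds. Pregnenolone sulfate's best-known other actions modulate NMDA and GABA-A receptors, whose agonists are not being supplied. An occasional stray response is possible, but is unlikely to open an appreciable gap between the groups. Peptidergic enrichment itself adds no true responders, since functional TRPM3 is equally common in both.

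The percentages of responders should therefore be about the same in labelled and unlabelled neurons. They are best calculated among potassium-responsive cells and paired within each of the six mice, with more scatter expected in the smaller, labelled population.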